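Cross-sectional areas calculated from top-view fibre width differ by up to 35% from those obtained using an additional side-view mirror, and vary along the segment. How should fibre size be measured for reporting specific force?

Measure both width and depth, using the mirror, and calculate an elliptical area as π × width × depth / 4. Skinned fibres are rarely round, so your discrepancy is unsurprising: a fibre 1.35 times as wide as it is deep gives a 35% overestimate if assumed circular.

Photograph the mounted fibre in relaxing solution before the first activation, at your experimental sarcomere length and a fixed temperature. Take paired views at about five evenly spaced positions, avoiding the distorted regions near the attachments. Calculate the area at each position, average those areas, and divide active force (total minus resting) by that mean, reporting it in kPa. The minimum area is useful for studying breakage, but is too noisy for routine normalisation.

Calibrate with a stage micrometer, then check both views against a wire of known diameter submerged at the fibre's position. Refocus for the mirror image, since its light path is longer. If the wire looks elliptical, correct the alignment or calibration first. Have the images measured blind to group, repeat about twenty to establish repeatability, and reject visibly twisted, nicked or necked segments before seeing their force.

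If the mirror won't fit a particular bath, you can photograph the fibre during a few seconds in air, where surface tension rounds it, and assume a circle. Confocal sections are better for very irregular fibres, but are slow enough that I'd reserve them for validating a subset. Keep to one method throughout a study, and report any older width-only data separately, because a single correction factor cannot recover each fibre's shape.

Skinning also swells fibres by roughly 20% in diameter, or 44% in area. I'd report uncorrected values and say so, checking which convention other papers used before comparing. Give absolute force and area alongside specific force so readers can see which drives any difference.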